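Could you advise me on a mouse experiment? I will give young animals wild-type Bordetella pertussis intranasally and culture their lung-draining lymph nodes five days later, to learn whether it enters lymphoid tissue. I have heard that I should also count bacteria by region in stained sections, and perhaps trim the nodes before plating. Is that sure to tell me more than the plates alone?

Yes, sections show location, which plates cannot. In this model, certain strains with active pertussis toxin give a hundred or more colonies per mouse yet are seen only on the capsule or around it. A strain with that toxin inactive and adenylate cyclase toxin active also grows from nodes, but is abundant within them. Imaging distinguishes those patterns.

Take matched nodes for each purpose on the same day. Stain sections for bacteria, B220, CD3 and nuclei, and scan them whole at several depths. Count the B-cell zones, T-cell zones, capsular margin and surrounding tissue separately.

Sections can miss a few interior bacteria. Multiply colonies per node by the fraction of volume imaged, and keep cutting if you would expect just one or two sightings.

Trimming is less certain to help. Test it on about three infected mice by plating intact trimmed nodes, trimmings and rinse separately. Bacteria that stay with the node may still be on its capsule.

Add the sections, and claim entry if you find intact bacteria in the lymphocyte zones.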